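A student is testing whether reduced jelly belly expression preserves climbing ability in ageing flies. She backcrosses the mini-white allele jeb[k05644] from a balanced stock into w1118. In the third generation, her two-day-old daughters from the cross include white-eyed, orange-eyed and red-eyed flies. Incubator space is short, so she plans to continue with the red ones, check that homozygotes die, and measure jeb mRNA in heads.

**What should she do before discarding any carriers?**
She should breed each shade separately, then genotype by PCR across the transposon–jeb junction. Here orange marks the intended allele and red a second insertion, although other stocks may differ.

**Why is her lethality check insufficient?**
Each insertion kills homozygotes, so either line would pass.

**Would the wrong line simply show normal expression?**
Not necessarily. Its jeb mRNA can be around a third higher, while real heterozygotes are only around a quarter lower. Demanding a halving would reject the correct flies too.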